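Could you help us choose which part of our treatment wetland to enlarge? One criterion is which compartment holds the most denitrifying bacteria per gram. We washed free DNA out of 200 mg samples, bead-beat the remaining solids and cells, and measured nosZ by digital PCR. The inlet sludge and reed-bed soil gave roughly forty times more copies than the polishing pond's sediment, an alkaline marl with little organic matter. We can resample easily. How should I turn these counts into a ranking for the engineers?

Measure recovery before ranking, because extraction could account for much of that gap. Keeping solids in the bead tube often pays in sludge and soil. With sediment like yours, an ordinary load can lose nearly all the cellular DNA, outweighing anything gained from attached cells. Findings differ among laboratories, so test your own compartments.

1. Add distinguishable gram-positive and gram-negative cells, about 10^7 copies each, to fresh replicates and wait 15 minutes.
2. Wash three times, collecting the liquid after 10 minutes at 500×g. Pellet its cells for 30 minutes at 10,000×g. Run both spins at 4 °C.
3. Using the same buffers, extract cells alone, solids alone and the two recombined.
4. Assay a unique single-copy target for each spike, checking inhibition by dilution. Calculate percent recovery as 100 × eluate copies per µL × elution volume ÷ copies added.

Where recombining lowers yield, omit the solids or extract them separately, then remeasure nosZ. Compare native 16S yields and profiles too, as spikes probably wash off more readily. Give the engineers only differences too large for unequal recovery to explain.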